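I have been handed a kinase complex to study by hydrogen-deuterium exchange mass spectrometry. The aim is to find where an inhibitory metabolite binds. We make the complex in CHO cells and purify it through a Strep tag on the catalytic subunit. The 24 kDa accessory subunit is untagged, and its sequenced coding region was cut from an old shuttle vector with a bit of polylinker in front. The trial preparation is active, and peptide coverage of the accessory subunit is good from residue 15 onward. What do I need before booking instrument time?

First I need to know whether the uncovered residues exist. The digest may simply miss them, but that polylinker could also shift initiation to a later methionine. A shortened subunit can assemble, purify and give excellent exchange data while having lost its regulation. Neither a correct coding sequence nor a tag on the partner protects me from that.

I will start by listing the early in-frame methionines. There is one at position 13. Starting there removes 12 residues, and 12 × 0.11 kDa is about 1.3 kDa, which I would miss on a routine gel.

The most useful step is to get rid of the inherited bases. I will use another restriction site, or amplify with a forward primer containing only a clamp, the cloning site, a Kozak element and the start of the coding region. I will keep the native second residue, since even a Kozak-friendly alanine can spoil inhibition, and I will add no N-terminal tag.

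I also need a control that deliberately begins at Met13. Both plasmids get sequenced from the promoter through the downstream junction.

Then I will run the two purified complexes and the trial preparation side by side on a gel that resolves 1–2 kDa. I want a single band above the control. A doublet or a band level with the control suggests truncation, and I must not assume that the darkest band is the right one. Intact mass or N-terminal sequencing can settle any doubt.

Finally, I will measure specific activity and metabolite dose response for the kinase alone, the intact complex and the shortened complex. If all three behave alike, I will investigate the construct before reporting that the metabolite does nothing.

The evidence for this mechanism is thin and indirect, and many leaders are harmless. Still, recloning is cheap, and these comparisons will tell me about my own protein. I will book the instrument afterward.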